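How often does a selective mutation hit only its target? I've been reading about restoring a sugar at position 289 of an HIV envelope to identify antibodies against the bare patch there. It also blocks antibodies to a neighbouring site, so the patch's share is overcounted.

Then there's YAP, a gene regulator. A mutant meant to lose its partner TEAD also holds another partner, SRF, less well, making TEAD seem necessary where it isn't. Both edits land on ground that two functions share.

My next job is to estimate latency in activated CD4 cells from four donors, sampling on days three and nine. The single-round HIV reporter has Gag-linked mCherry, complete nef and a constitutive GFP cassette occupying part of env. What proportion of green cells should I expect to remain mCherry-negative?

Envelope is this edit's target, and the shared ground is the tat/rev intron. Tat and Rev are my equivalents of SRF, since a cassette between their coding exons can deplete them. With transcription and RNA export weakened, most green cells might remain silent, and I'd overestimate latency.

Other labs' results conflict, so I'll check by transfecting reporter and parent and measuring spliced tat/rev relative to gag. For the real estimate, I'll obtain and similarly check a version with the cassette past the second exons, forfeiting Nef. Raising the inoculum lowers the latent fraction, so I'll run several doses and compare the two at equal percentages of green cells.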